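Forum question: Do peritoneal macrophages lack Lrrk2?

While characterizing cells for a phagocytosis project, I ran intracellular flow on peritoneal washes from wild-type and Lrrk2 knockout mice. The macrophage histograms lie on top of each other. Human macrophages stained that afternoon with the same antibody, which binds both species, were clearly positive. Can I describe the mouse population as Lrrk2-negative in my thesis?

Best answer: Calling them negative would confuse undetected with absent. Mouse macrophages in culture carry only around 20% as much as human ones, so background can swamp a good antibody.

Repeat with BAC transgenics expressing unmutated mouse Lrrk2 from its own promoter (JAX 012466), whose macrophages approach human abundance. Stain knockouts and nontransgenic littermates alongside, subtracting the knockout median. This check matters because the evidence is sparse. If only transgenics shift, native protein is below detection; if neither group shifts, troubleshoot staining. Describe transgenic values as overexpression, and immunoblot sorted wild-type cells to assess native expression.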